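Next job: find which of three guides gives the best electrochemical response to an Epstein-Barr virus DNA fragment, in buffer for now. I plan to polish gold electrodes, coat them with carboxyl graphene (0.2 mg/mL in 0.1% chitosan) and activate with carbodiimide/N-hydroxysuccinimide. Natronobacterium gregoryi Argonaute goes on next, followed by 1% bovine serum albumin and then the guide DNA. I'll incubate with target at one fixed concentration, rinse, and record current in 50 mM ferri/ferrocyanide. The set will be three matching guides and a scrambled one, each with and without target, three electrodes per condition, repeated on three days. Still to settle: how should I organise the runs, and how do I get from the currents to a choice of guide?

Let's start with what the readout relies on. Ferri/ferrocyanide sensing was developed on well-defined electrodes, where captured DNA repels the anionic probe and lowers the current. Our coating is less inert, since chitosan and graphene can both adsorb DNA. To change the ranking, though, that background would have to differ between guides or swamp their responses. All electrodes share the coating and target, and the scrambled guide measures the background directly, so we are covered.

We also borrow an immobilisation method suited to ordinary soluble proteins, whereas this Argonaute comes from a halophile and may be only partly folded. Some capture could therefore come from adsorbed guide alone. That would matter for a claim about mechanism, but we are choosing the guide that works best on this surface.

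So we can proceed, running all eight conditions each day, which means 24 electrodes daily and 72 overall. We use one coating batch per day, assign electrodes randomly, and measure in three rounds containing each condition once, with matched incubation times and fixed buffer and scan settings. For each guide and day, we calculate fractional suppression as mean no-target peak current minus mean target current, divided by mean no-target current. We then subtract that day's scrambled value. We choose the guide with the largest average corrected response, provided it is clearly above zero and leads consistently across the three days. If two are within the day-to-day scatter, we take the more reproducible one or carry both into a concentration series.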